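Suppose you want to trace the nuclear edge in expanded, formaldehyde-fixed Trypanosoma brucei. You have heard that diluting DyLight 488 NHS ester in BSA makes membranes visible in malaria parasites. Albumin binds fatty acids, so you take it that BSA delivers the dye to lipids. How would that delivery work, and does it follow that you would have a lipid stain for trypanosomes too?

An NHS ester image forms as dye couples to amines, so protein-dense structures should dominate. In expanded Plasmodium falciparum blood stages they do, with PBS as diluent. With 3% BSA in the dye solution, rather than just the block, red cell, parasite and nuclear membranes appear.

Amine chemistry alone does not predict this, and lipid delivery is only a conjecture. Neither lipid specificity nor success in trypanosomes therefore follows. Stain two pieces of one blocked gel at 10 µg/mL, in PBS and 3% BSA/PBS respectively. Image them identically, and adopt BSA if it sharpens the rims.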